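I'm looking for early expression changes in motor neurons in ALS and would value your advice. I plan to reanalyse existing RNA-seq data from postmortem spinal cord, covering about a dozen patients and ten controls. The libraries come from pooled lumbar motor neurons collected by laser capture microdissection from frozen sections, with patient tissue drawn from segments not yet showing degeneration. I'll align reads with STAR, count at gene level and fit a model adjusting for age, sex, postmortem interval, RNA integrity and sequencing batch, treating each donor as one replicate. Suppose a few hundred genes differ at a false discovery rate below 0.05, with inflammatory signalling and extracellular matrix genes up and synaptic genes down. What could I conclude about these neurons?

Laser capture cuts an outline through the whole thickness of a section, collecting whatever lies above, below and tight against the neuron. That includes astrocyte processes, microglia and sometimes capillary fragments, so your libraries are enriched for motor neurons without being pure.

Background shared equally by both groups would matter little, but in ALS it is unlikely to be equal. Glia can become reactive before neuronal loss is visible, and smaller neurons bring proportionally more surrounding tissue. If an inflammatory gene is almost silent in neurons, raising the reactive glial share from, say, 2% to 6% could roughly triple its counts. Matrix genes could rise in the same way. Dilution would also push synaptic genes down, although a large fall would take a large shift in composition. None of your covariates corrects for this.

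You could therefore conclude that motor neurons together with their immediate surroundings differ in ALS, but you could not yet assign the changes, especially the increases, to the neurons.

Compare markers for astrocytes (AQP4, ALDH1L1), microglia (CSF1R, C1QA), oligodendrocytes (PLP1) and vessels (CLDN5) between groups, and check your hits against a spinal cord single-nucleus reference. Refit with a composition estimate, remembering that with about 22 donors it may be hard to separate from diagnosis. Synaptic decreases that persist relative to other neuronal genes are your best candidates. Localise key hits by in situ hybridisation with CHAT before calling them neuronal.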